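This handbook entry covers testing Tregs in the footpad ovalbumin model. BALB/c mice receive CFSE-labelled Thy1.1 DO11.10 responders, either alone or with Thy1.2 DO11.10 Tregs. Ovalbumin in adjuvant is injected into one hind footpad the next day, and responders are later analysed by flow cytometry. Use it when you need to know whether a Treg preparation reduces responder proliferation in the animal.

1. Pilot the timing with responders alone, because this schedule rests on one infection model.
2. Sample both groups daily, initially on days 3 to 5. Tregs apparently retain divided cells in the node, so one early sample can make suppression look like enhancement.
3. Take popliteal node, spleen and footpad, because departed responders must be counted too.
4. Record CFSE profiles and responders per organ, since percentages shift with other populations.
5. Read the sites jointly. Accumulation in the node alone suggests retention, while brighter CFSE and lower counts throughout, with unchanged apoptosis, support reduced division.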